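A hasty reader scores a yeast lawn as unresponsive to a neighbouring killer yeast when clearing, death staining and colony counts show nothing. Yet the cells may later elongate, forming a white halo. All three tests detect only inhibition or death, so they miss this together.

Likewise, several tree-building methods can assign a bacterium to the same wrong genus. They start from one sequence alignment, and when few bases separate the genera, small alignment errors mislead them all. In both cases, one weakness produces unanimity.

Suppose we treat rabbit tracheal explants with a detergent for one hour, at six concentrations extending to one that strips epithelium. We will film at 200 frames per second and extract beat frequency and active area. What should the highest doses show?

These outputs also have a common origin, so one fault could mislead both.

| Case | Agreeing results | Common dependence |
|---|---|---|
| Yeast | Three negative tests | Inhibition or death |
| Bacteria | Several trees | Alignment |
| Explants | Frequency and area | Pixel fluctuations |

Stillness is not guaranteed. Largely dead bronchial cultures can look active, possibly because loose material moves. Suspect the same in explants, where it would make the detergent seem milder.

Active area therefore cannot be the only check on frequency. Measure resazurin viability in the filmed explants, and corroborate low values with lactate dehydrogenase release or histology. Try a cutoff of 50% of vehicle, but confirm epithelial survival in sections even above it, since living cartilage and stroma may sustain the signal after the epithelium is lost. Plot both video readouts against viability to see whether dead explants appear active, and fit only survivors.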